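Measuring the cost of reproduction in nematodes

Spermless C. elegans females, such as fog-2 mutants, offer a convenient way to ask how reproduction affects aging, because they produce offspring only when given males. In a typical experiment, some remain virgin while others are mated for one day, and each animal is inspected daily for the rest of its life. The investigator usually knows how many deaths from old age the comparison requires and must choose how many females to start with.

Start with about two and a half times the required deaths in each group, adding extra for failed matings, because only 40–45% may die of old age. The usual modest surplus cannot cover the losses. Virgin fog-2 females rarely dry out on the wall, but more than half can rupture at the vulva. Mating for just 24 hours largely prevents this, while killing about half through internal hatching. The pattern is not consistent across laboratories, so verify it locally by recording every animal's fate in a full-lifespan pilot.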